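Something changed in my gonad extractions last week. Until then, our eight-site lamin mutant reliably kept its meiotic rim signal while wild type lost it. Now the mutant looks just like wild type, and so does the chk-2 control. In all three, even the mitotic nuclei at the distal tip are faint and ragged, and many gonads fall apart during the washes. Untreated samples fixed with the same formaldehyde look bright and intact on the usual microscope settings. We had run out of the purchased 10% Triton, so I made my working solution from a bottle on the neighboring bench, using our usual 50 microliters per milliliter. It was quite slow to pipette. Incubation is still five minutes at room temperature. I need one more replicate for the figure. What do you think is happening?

That bottle was almost certainly undiluted Triton X-100, which would explain the slow pipetting. Your usual 50 microliters per milliliter would then give 5% instead of 0.5%, enough to strip resistant nuclei and break up gonads.

- Check the label or ask its owner.
- Make a 10% stock by weighing out 1.07 g and bringing it to 10 mL with water. Rock until fully dissolved, then use 50 microliters per milliliter as before.
- Test wild type and chk-2 first. Both should keep bright distal nuclei, with only wild type losing its meiotic rims.

If the bottle really says 10%, borrow or buy a trusted stock and remake the buffer. Exclude last week's runs because the control failed, and collect your replicate once the pilot looks right.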